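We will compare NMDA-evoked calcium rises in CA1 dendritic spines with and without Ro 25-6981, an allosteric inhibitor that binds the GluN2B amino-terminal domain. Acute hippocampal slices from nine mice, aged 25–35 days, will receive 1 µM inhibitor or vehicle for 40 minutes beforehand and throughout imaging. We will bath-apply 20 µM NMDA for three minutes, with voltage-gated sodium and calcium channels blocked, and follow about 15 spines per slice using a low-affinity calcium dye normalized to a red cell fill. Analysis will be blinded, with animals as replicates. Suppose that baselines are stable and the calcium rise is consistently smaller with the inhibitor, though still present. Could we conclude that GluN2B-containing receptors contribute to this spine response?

Three minutes of 20 µM NMDA is enough to induce chemical long-term depression, so the spines may begin shrinking and internalizing receptors while we image them. Shrinkage alone would reduce the calcium dye's fluorescence, but it reduces the red fill as well, and the ratio largely cancels it. Receptor trafficking could reshape the later response. However, both groups start without prior NMDA exposure, so a difference in that process would itself follow from inhibiting GluN2B. It could alter the size of our effect without overturning a contribution.

The inhibitor's action also depends on receptor activity. Compounds of this class bind more tightly to activated receptors and increase agonist affinity, so block can be weak, or even become potentiation, at low agonist concentrations. Forty minutes allows good tissue penetration, though inhibition might still deepen once NMDA arrives. All of this would tend to hide a reduction, and we are supposing that we see one. At 1 µM, the drug is strongly selective for GluN2B-containing receptors.

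Meanwhile, bath NMDA depolarizes neurons throughout the slice, relieving magnesium block and potentially recruiting other calcium sources. Blocking sodium and calcium channels removes spiking and the main voltage-gated route. Release from internal stores or diffusion from the dendritic shaft could still add to the signal, but both would be downstream of NMDA receptor activation. They would matter if we claimed that the receptors were synaptic or carried a precise share of the calcium, and we claim neither.

Could accumulating calcium saturate the dye? Its low affinity makes that less likely, and saturation would compress the larger vehicle response most, again narrowing the difference we observe.

So yes, with stable baselines, blinded analysis and animals as replicates, we could conclude with good confidence that GluN2B-containing receptors contribute to this spine response. The remaining rise fits that reading, since receptors lacking GluN2B are spared and those containing both GluN2A and GluN2B are only partly inhibited.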